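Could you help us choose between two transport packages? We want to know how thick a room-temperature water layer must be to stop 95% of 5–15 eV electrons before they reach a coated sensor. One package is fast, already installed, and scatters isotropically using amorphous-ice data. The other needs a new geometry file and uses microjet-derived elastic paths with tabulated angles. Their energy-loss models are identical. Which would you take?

The difference that bears on your answer is whether the scattering was characterized in the medium you'll use. Values carried over from another phase may contain effects of its structure, or of the method used to extract them. Penetration depends on how often a particle turns as well as how fast it loses energy, so matching loss models don't ensure matching depths.

At your energies, ice elastic data can leave trajectories too straight for liquid water. The first package could thus overstate penetration and have you specify a needlessly thick layer. We don't know the reason for the mismatch, and it hasn't been found consistently across labs, so verify it before fixing the design.

I'd write the geometry file and use the liquid-derived mean free paths with their matching angles. Keep that pair together: scattering isotropically with the full liquid elastic cross section would overstate momentum transfer roughly three- to tenfold. Nor would I rescale the faster package, since one factor won't serve all the energies through which an electron slows.

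Run both in bulk water first. Compare them with photoinjection distances below 2.5 eV and with the radiolysis separation of about 7–8 nm root-mean-square at 8–14 eV, and size the layer once the liquid-based package meets both tests.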